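How specific is a "specific" marker? Researchers turning rat fat-tissue cells into myelin-making cells often look for a surface marker called O4. But one reprogramming factor, Sox10, switches it on even in cells that haven't completed the change. Counting everything with O4 therefore flatters recipes that don't work.

Immunologists meet the problem when discarding cells. They use the protein CD14 to exclude monocytes from T cell counts, which works well in blood. In human liver, some highly active T cells carry it too, and vanish from the analysis. In both fields, a label that earned its reputation in one setting catches strangers in another.

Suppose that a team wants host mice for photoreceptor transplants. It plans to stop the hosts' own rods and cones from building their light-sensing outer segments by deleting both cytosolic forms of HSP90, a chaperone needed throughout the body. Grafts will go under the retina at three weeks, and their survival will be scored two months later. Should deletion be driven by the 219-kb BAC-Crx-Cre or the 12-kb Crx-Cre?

Both lines use control regions of the Crx gene to choose where a DNA-cutting enzyme acts. Like O4 or CD14, that activity stands in for identity, and the 12-kb version catches strangers: parts of the brain, and the pigment epithelium that nourishes photoreceptors. With this deletion, it yields whorled retinas, stunting and premature death. Good grafts might look poor in such hosts, if the hosts lasted long enough. And whereas a miscount can be repaired with another stain, a deleted gene stays deleted.

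The team should choose the BAC line, which prevents outer segment formation while preserving growth and early layering. Sparing the epithelium may explain the better layering, though the timing or efficiency of deletion could contribute. Before breeding hosts, the team should confirm the construct with the supplier and cross it to a tdTomato reporter, looking for red photoreceptors beside unlabelled epithelium.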